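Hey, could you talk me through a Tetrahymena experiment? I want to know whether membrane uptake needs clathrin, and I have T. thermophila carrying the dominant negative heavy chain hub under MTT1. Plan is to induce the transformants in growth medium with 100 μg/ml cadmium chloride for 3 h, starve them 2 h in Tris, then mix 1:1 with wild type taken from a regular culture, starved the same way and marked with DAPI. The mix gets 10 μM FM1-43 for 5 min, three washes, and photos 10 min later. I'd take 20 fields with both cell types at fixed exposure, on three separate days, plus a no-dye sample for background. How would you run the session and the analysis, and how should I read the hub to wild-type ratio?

The cadmium dose needs checking first. At 100 μg/ml, cadmium chloride is roughly 0.5 mM, whereas MTT1 is normally induced with about 1 to 2 μg/ml in growth medium. Peptone binds some cadmium, but lethal concentrations are still roughly in the range of several to a few tens of μg/ml. Metallothionein takes time to accumulate and cannot absorb this excess. After three hours, most transformants will probably be dead or badly injured.

The wild type never meets cadmium, so the comparison confounds hub expression with poisoning. Injured cells would endocytose less, while permeable ones would flood with FM1-43 and look bright. Neither mixing nor the no-dye sample corrects this.

Carryover also matters, because cadmium is much more toxic in Tris. Even 1% carryover would leave 1 μg/ml throughout starvation.

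As planned, the ratio cannot be read as clathrin dependence, and a low value would most likely reflect toxicity. Instead, titrate around 0.5 to 2 μg/ml, confirming normal swimming and that hub protein persists after starvation. Treat both strains identically, wash thoroughly, and include an uninduced pair and a DAPI swap. Keep the labelling and chase times constant, and immobilise cells just before imaging.

For analysis, outline intact cells, subtract the no-dye background, and measure internal punctate fluorescence, excluding food vacuoles. Calculate hub to wild-type ratios within fields and summarise by day. A ratio near one without induction that falls clearly with induction supports clathrin-dependent uptake. A ratio remaining near one is informative only if hub expression is confirmed.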